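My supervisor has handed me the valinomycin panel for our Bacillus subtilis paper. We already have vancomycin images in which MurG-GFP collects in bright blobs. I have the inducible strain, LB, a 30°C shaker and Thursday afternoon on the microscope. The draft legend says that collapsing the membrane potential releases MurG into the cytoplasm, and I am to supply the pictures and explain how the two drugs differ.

Before trusting that legend, I should ask whether MurG needs the potential to bind, and what happens to the domains it occupies. It apparently does not need it, and its fluid domains cluster on depolarization, probably gathered by MreB. So I expect blobs with valinomycin too.

The difference should lie around the blobs. Valinomycin should spare some small foci, whereas vancomycin should eliminate them. Cytoplasmic release is what I would expect from nisin, which I will add. I will expose for the dim spots and tally large foci, small foci and cytosolic signal individually.

I will start near 10 µg/mL with 300 mM KCl, include a salt-matched control, and aim for 50–70% slower growth without lysis. After dosing at OD600 0.3, I will photograph phase-dark cells at 10 minutes and again at 30, when fewer small foci should remain.

Earlier work found MurG insensitive to depolarization, so my prediction needs checking. DiIC12 should cluster similarly. Any mechanistic claim will rest on DiSC3(5), GFP-MinD and whether unclustered, membrane-bound GFP-MreB moves over 30 seconds.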